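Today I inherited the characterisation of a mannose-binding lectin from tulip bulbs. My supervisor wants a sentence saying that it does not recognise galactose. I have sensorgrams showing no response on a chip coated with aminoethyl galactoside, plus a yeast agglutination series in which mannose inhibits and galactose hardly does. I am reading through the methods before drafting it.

That aminoethyl linker sits on the anomeric position, so the chip could never reveal a pocket that buries galactose's anomeric hydroxyl. The yeast assay doesn't close the gap, because it sees only sites that hold yeast. Galactose could be binding elsewhere as firmly as mannose binds.

I'll measure dissociation constants for both free sugars by isothermal titration calorimetry, with dilution heats subtracted and a second temperature if galactose looks silent. For now, I'll write that the immobilised galactoside was not bound, free galactose competed poorly, and its affinity is still unknown.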